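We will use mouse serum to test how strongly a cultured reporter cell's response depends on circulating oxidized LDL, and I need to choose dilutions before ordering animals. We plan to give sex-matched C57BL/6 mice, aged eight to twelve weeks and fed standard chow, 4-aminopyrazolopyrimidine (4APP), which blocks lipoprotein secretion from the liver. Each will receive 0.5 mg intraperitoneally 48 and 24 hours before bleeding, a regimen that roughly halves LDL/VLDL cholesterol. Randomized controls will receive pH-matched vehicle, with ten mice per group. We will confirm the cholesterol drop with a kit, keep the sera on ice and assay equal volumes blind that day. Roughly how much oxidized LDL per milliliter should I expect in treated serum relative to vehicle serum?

Halving LDL/VLDL cholesterol would halve oxidized LDL only if the oxidized share stayed constant. Is there reason to think it would? Oxidized LDL is a small fraction of the total, and its concentration depends on oxidant exposure, antioxidant protection and removal as well as on the supply of particles. If, for illustration, one particle in a hundred were oxidized normally and three in a hundred after treatment, halving the pool would still leave one and a half times as much.

Could 4APP shift the share that far? It is an adenine analogue whose effects extend beyond secretion, and it causes fatty liver and can injure hepatocytes. Injury and inflammation promote lipid oxidation. Blocking VLDL export also restricts the liver's delivery of vitamin E to blood and the supply of fresh particles. Since lipid peroxidation is a chain reaction, a modest loss of protection can have a disproportionate effect. The liver also clears most oxidized LDL, so removal might slow. Chow-fed mice have little LDL to begin with, and a small absolute amount of extra oxidation could cancel the expected fall.

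Would the cholesterol kit warn of this? No, it would report successful depletion whether the remaining particles were oxidized or not. An unchanged reporter response could then be misread as independence from oxidized LDL.

Could handling or the injections distort the comparison instead? Cold storage and same-day assay limit oxidation after bleeding, while randomization and pH-matched vehicle balance the injection effects, so neither worries me.

For planning, I would expect roughly as much oxidized LDL per milliliter as in vehicle serum, with a real risk that it is higher. I am unsure of the ratio, but fairly sure that half is an unsafe assumption. Use the same twofold dilution series for both groups, wide enough to cover half to several times the vehicle level, and measure oxidized LDL directly in a small pilot before ordering the full cohort.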